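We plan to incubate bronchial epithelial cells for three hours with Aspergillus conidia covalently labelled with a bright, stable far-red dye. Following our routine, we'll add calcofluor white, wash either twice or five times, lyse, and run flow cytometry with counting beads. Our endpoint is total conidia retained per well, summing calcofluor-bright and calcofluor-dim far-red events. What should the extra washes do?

Best answer: Most people would worry about mistaking cell debris for conidia, but your far-red label distinguishes them.

A subtler issue is sorting living objects by a stain that depends on their health, since affected ones can slip out of a category. Sensory neurons overloaded with a reporter can lose their counterstain and go uncounted, possibly because protein synthesis suffers. Similarly, conidia outside epithelial cells can bind little calcofluor, probably owing to stalled germination. Judged against cell-free controls they look internalized, which is why uptake requires confocal z-stacks with a membrane label.

For that to matter, though, the answer must depend on which bin a conidium enters. You add both bins together, so dimming leaves your total unchanged. Run it as planned. Expect the extra washes to lower the count, or to change it little if two already remove the loose conidia.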